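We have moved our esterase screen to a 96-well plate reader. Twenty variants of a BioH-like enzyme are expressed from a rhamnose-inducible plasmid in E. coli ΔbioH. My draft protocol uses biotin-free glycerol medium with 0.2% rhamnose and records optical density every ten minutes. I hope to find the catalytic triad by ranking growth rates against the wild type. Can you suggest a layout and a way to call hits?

Give every construct wells without rhamnose, and call hits from those if the wild type grows well and the empty vector stays flat. Growth rate stops responding to enzyme activity once the tiny biotin requirement is met. An overproduced nucleophile mutant may therefore give a normal curve, however precise your reader is.

Wash the inocula and run replicate wells under three conditions: no inducer, 0.2% rhamnose, and added biotin as a viability control. Put 0.1 U/mL avidin in the first two. If the uninduced wild type struggles, titrate rhamnose upward and score at the lowest dose giving good growth.

A viable variant that fails at that level is a hit, even if full induction restores it completely. For a serine substitution, that rescue is compatible with a missing nucleophile, although the precedent is slim and yours may stay inactive. If nothing fails, reduce expression further and retest the wild type.

Because instability produces the same curves, check purified hits for folding and compare them with the wild type from 3 to 100 nM.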